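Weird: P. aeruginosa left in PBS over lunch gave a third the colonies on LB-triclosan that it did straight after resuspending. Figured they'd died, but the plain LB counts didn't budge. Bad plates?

The plates are probably fine. The cells are alive, as your LB counts show, but even half an hour in PBS can leave normally resistant P. aeruginosa forming far fewer colonies on LB-triclosan. The mechanism is unknown. The loss varies with strain and apparently with plating density, so a fixed correction factor won't work.

Plate differences are the next possibility, mainly if the two time points used different batches or unevenly mixed agar. Triclosan dissolves poorly, so stir it in thoroughly before pouring. And if this was a mixed culture, other species could be hiding a real loss of Pseudomonas on LB.

To tell these apart, split a pure culture and hold half in PBS for the same time. Plate it alongside cells freshly resuspended in LB, in triplicate, on LB and a single batch of triclosan plates. A drop only in held cells on triclosan points to the PBS, while poor recovery of both points to the plates. Reincubate the original plates for another day too, since stressed cells can come up late.

In practice, use LB for every wash and dilution, working quickly and keeping samples cool to limit growth. If you need PBS, select on Vogel-Bonner minimal agar without triclosan, checking that any other species don't grow. Either way, confirm that a pure culture put through your real processing counts equally on selective agar and plain LB. For this run, use the plain LB counts if the culture was pure, and otherwise the immediate triclosan counts, which may still be a little low.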